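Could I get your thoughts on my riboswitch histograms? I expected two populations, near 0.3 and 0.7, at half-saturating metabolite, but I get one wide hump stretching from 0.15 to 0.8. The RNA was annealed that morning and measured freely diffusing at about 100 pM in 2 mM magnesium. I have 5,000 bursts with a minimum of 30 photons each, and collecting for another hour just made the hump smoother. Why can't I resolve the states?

The likeliest problem is that 30 photons is too few. At that size, shot noise alone gives each state a standard deviation of about 0.08, and background and dye effects broaden it further. More bursts only draw the same broad shape more smoothly. However, shot noise alone should still leave a dip between 0.3 and 0.7, so something is probably filling the middle too: acceptor blinking or bleaching, switching during the roughly millisecond transit, or misfolded RNA.

Start by reanalysing what you have with minimums of 60, 100 and 150 photons. At 100, the shot noise falls below 0.05. If you used alternating excitation, apply a dual-channel burst search, keep stoichiometries of about 0.3 to 0.7, and remove blinking and bleaching with an ALEX-2CDE filter. If two peaks emerge, you just need brighter, cleaner bursts.

If the hump survives, run burst variance analysis on the bright events, using five-photon windows. Middle bursts lying above the shot-noise curve indicate switching within a burst, once blinking is excluded. Those on the curve suggest static intermediates or misfolds, or exchange too fast for the method. With pulsed excitation, a plot of donor lifetime against efficiency can reveal that faster exchange.

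Next session, measure samples with no metabolite and with saturating metabolite, plus a rigid duplex carrying the same dyes to show how wide a single state is. The endpoints are especially useful because many riboswitches sample both conformations without ligand. Add about 2 mM aged Trolox, and raise the power only while brightness improves without extra acceptor bleaching. If the saturated sample stays broad, compare snap cooling with slow cooling, add magnesium after the hot step, and try 5 to 10 mM to stabilise the fold.

Should the states really be exchanging within a transit, fit the rates with dynamic photon distribution analysis or H2MM. For slow or static heterogeneity, immobilising the RNA for TIRF gives you far more photons per molecule.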